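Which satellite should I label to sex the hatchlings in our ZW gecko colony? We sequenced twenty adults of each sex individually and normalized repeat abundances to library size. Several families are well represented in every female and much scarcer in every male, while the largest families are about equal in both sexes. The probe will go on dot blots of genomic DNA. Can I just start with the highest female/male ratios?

Yes, start with the highest ratios, favoring families abundant enough to give a clear spot.

Such a ranking causes trouble when you are choosing FISH probes to distinguish Z from W using reads from one or a few animals. A family with a ratio near 1 can then be valuable, because autosomal copies conceal its W block or because it occupies different arms on Z and W. That is the reason to reserve FISH probes for abundant families regardless of bias.

Your dot blot, however, measures the total amount in the genome, which is the same quantity your reads estimate. Position contributes nothing, and a family with equal totals will give equal spots wherever it lies. You have no reason to spend probes on unbiased families. An individual's unusually large autosomal cluster is also an implausible explanation for a difference that holds across all your adults.

Label the best two or three candidates, load equal amounts of DNA, and set your threshold with animals of known sex. Include male and female controls on every membrane.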